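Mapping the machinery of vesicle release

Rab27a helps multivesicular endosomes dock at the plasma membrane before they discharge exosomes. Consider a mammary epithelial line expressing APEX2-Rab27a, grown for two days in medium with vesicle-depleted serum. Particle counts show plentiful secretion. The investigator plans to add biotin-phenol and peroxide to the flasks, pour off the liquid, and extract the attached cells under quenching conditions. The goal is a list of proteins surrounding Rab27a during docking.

The choice of procedure depends on where the target sits during the reaction. Released vesicles dispersed in medium may escape detectable biotinylation, and are therefore concentrated and labelled as an intact pellet. Docking, however, takes place within the attached cells, which are the material extracted here. Conventional labelling in the flask is appropriate regardless of how many vesicles the culture secretes.

Incubate with 500 µM biotin-phenol for half an hour and apply 1 mM peroxide for sixty seconds. Quench, lyse and enrich on streptavidin, using a flask without peroxide as the reference.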